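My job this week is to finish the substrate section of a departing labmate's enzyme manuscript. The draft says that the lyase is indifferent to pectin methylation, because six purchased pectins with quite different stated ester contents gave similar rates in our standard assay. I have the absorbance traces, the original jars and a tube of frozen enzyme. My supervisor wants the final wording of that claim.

I can see two ways to get a flat line from a selective enzyme. A disfavored pectin could keep pace because its chains are short, since size sometimes matters more than methylation. Or our assay could be near saturation, where rates mostly reflect Vmax and conceal the often much larger effect of methylation on Km.

The jars come first. Each needs a size-exclusion profile against pullulan, an apparent number-average molecular weight, and a measured ratio of saponifiable methanol to galacturonic acid. If the profiles match, no size correction is needed. Otherwise I will compare only similar-sized products, because separating the effects by regression would take around fifteen. I cannot assume this enzyme responds to length, but two products with equal methylation and different sizes would give me a first check.

After that, I will take three similarly long pectins, around 0, 55 and 80% methylated, through dilutions from 2 down to 0.01 mg/mL. Fitting v = Vmax·S/(Km + S) will show whether Km and Vmax/Km diverge. The claim stays only if the matched pectins behave alike throughout that range.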